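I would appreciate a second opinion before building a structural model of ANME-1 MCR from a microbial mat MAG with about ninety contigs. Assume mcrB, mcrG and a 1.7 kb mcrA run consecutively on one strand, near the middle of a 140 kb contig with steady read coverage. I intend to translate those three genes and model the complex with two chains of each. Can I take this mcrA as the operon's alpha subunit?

Yes, you can. Its connection to mcrBG is directly assembled, with tens of kilobases of continuous sequence on either side.

Choosing an alpha subunit from an ANME-1 draft becomes risky when the only annotated mcrA is truncated and flanked by integrases, with mcrBG stranded at the end of another contig. Several such MAGs carry an unannotated fragment beside mcrBG, which may well belong to the operon's full-length gene. In that case, you would search the raw DNA at the contig end before selecting anything.

Your gene has the expected length and the expected neighbors, and no break interrupts the operon. The gaps elsewhere in the MAG would matter for a genome-wide copy count, but another copy would not change which gene belongs to this operon. You therefore need no extra sequencing for this choice.

Translate the three genes and make your routine alignment to known MCR subunits to check the start sites. Then submit two chains each of McrA, McrB and McrG, using the mcrA you have selected.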